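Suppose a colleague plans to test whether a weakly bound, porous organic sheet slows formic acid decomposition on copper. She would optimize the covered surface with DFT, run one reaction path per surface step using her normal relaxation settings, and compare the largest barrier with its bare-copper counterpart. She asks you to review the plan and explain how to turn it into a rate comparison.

One path per step is routine, but here it leaves the sheet's lateral freedom as an untested assumption. For water formation under bilayer silica on ruthenium, pinning the film can move a barrier by roughly 0.7 eV. Her sheet may respond differently, so she needs her own comparison. Her plan also omits getting molecules through the pores.

She should choose the likely slow steps, the bulkiest transition state, acid entry and product escape. Each needs a fully relaxed nudged elastic band and another with all sheet atoms held at their optimized, unreacted x and y, with z free. The top of the entry path serves as the adsorption and desorption transition state, and each product's escape barriers combine into an effective rate constant.

Most importantly, she should solve the kinetics for both sets and check for trapped products. Even a large barrier change may leave turnover unaffected, although the pair need not enclose the truth. Bare copper needs only ordinary relaxation.

If turnover barely changes, she should keep one treatment and disclose the barrier spread. If the verdict on slowing changes, she should calculate and publish both complete pathways.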